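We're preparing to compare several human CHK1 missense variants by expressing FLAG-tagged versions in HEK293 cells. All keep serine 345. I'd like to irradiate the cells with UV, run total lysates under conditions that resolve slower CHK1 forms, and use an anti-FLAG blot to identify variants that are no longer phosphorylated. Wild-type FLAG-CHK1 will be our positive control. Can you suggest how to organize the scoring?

Require a site-specific test before calling any variant negative. In fission yeast, multicopy Chk1-D469G is phosphorylated after UV with no visible shift in total extract, although wild type shifts. Immunoprecipitation followed by a phospho-S345 blot reveals it. Whether your human variants behave this way is an open question, so I would borrow that check.

Accept clear UV-induced shifts. For everything else, prepare untreated and irradiated lysates with phosphatase inhibitors, including tagged wild type and S345A. Immunoprecipitate with anti-FLAG. The yeast procedure takes 10 mg of protein per sample, so start generously and establish an input and UV dose that give a strong wild-type signal in your cells. Divide each eluate between an anti-FLAG blot and one probed with an antibody validated for human phospho-S345.

Treat a reproducible induced band that S345A lacks as phosphorylation, even when faint. Redo samples with low FLAG recovery or faulty controls. If a variant is recovered as well as wild type and still gives nothing, list it as having "no detectable S345 phosphorylation."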